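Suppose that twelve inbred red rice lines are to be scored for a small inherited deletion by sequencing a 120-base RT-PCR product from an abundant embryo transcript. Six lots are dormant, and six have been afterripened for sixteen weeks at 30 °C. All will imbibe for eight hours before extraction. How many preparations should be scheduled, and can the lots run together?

These samples enter one protocol from different holding conditions, and such differences can persist through uniform handling. Rat fat, for example, responds to a hormone in culture or fails to, depending on whether its donor was fed or fasted. In red rice, months of warm storage lower the RNA Integrity Number from 8–9 to 6–7, even after imbibition, which confounds expression comparisons with dormant seeds.

To mislead, however, that loss must be able to change the quantity scored. Here the score is an inherited sequence. Moderate fragmentation leaves plenty of short templates, and neither creates the deletion nor fills it in. The afterripened lots may well lose two units and will still give the same calls. Schedule one extraction per line with the usual confirmatory repeat, and run all twelve together.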